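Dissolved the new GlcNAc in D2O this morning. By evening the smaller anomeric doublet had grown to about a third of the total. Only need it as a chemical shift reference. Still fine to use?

Yes, it's fine to use. You're seeing normal mutarotation. Crystalline GlcNAc is usually mostly the alpha anomer, and in water it settles over several hours to roughly 60% alpha and 40% beta. At a third beta, yours is nearly there. The anomers interconvert slowly on the NMR timescale, so their intensities change while their shifts stay put.

At 25 °C, expect approximately these signals:

- The alpha H1 is at 5.20 ppm, with a coupling of about 3.5 Hz. It is well isolated, so it makes the best marker.
- The beta H1 is at 4.71 ppm, with a coupling of about 8.5 Hz. It lies close to residual HDO, so presaturation can reduce its integral.
- The acetyl methyls of both anomers nearly coincide at 2.04 ppm.

You can take the shifts now, or leave the tube at room temperature overnight if you want a reference spectrum with stable intensities. Record the two anomers separately, and match the temperature and buffer to the sample you're comparing it with. If HDO crowds the beta doublet, warming by 10 °C moves the water about 0.1 ppm upfield and cooling does the opposite, so cooling gives the cleaner separation here.

To calibrate the ppm scale itself, add a trace of DSS at 0 ppm, or acetone at 2.225 ppm as used in much of the carbohydrate literature. The amide proton exchanges away in D2O, so you would need a sample in 90% H2O for that shift.

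Between uses, keep it capped in the fridge, or frozen in a vial for longer storage, since sugar solutions eventually grow microbes.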